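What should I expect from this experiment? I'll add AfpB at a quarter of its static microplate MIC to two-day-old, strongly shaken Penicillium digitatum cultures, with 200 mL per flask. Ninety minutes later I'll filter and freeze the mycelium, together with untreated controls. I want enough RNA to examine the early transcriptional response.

A plate-derived dose going into flasks can be risky, since potency doesn't always carry between formats. When AfpB is present from inoculation, even about MIC/60 can prevent this fungus from growing in shaken culture, for unknown reasons, and getting a harvest means titrating far lower.

That loss depends on the mycelium having to develop under treatment. Yours will have done two days of growing before it meets the protein, and MIC/4 for one to three hours suits cultures of that age.

Expect an essentially normal harvest, with no visible change but with altered gene expression. Keep your dose, collect treated and control flasks at ninety minutes, and extract the RNA as usual.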